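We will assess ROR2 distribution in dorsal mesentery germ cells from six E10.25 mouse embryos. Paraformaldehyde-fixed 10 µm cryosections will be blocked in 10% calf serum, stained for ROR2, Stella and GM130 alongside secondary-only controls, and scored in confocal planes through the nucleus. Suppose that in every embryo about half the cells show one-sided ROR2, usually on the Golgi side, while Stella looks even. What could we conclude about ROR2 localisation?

The even Stella signal is what makes the one-sided ROR2 interpretable. A germ cell is roughly as wide as a 10 µm section is thick, so many cells will be cut, and an off-centre slice could leave a crescent of cytoplasm that makes a uniform protein look polarised. Stella, however, fills both nucleus and cytoplasm and is imaged in the same plane, so a lopsided or truncated profile should show in that channel too. Scoring through the nucleus also excludes the grazing cuts most likely to mislead, and the confocal plane is only about a micrometre thick. For sectioning to explain the result, it would have to distort ROR2 in half the cells of every embryo while sparing Stella. That is very unlikely, and the usual alignment with GM130 further ties the pattern to the cell's own organisation.

Provided the secondary-only controls are clean, we will conclude that ROR2 is asymmetrically distributed in about half of dorsal mesentery germ cells at E10.25, and that it is usually enriched on the Golgi side. We will report the percentage of cells with one-sided ROR2 for each embryo, along with the percentage of those in which it faces the Golgi, treating the six embryos as the replicates. The result will describe a reproducible polarised localisation during migration, consistent with a role for ROR2 in germ cell polarity.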